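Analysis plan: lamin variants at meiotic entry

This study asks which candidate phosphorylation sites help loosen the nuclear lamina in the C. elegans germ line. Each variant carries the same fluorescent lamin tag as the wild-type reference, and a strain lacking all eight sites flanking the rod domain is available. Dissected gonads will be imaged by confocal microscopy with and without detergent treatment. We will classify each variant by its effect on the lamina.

We will analyze two primary outcomes: lamin redistribution in unextracted gonads and resistance to extraction. Extraction alone could misclassify a partial mutant as normal, because residual phosphorylation may permit detergent removal without supporting the usual shift from rim to interior. Unextracted gonads will therefore be scored in their own right for every genotype.

Redistribution will be measured as follows.

1. We will identify mitotic nuclei and crescent-shaped transition-zone nuclei in each gonad.
2. We will acquire single equatorial planes, exposed so that the interior exceeds background. Projections mix the compartments and will be excluded.
3. Mean intensities will give Q = (rim − background)/(interior − background) for each nucleus.
4. Each gonad will contribute one value, D = mean transition-zone Q/mean mitotic Q. Wild type should fall below 1.
5. We will compare D directly between genotypes, choosing the number of gonads from pilot variance.

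For extraction, gonads will receive 0.5% Triton X-100 in PBS for five minutes and 2% formaldehyde for ten, followed by washing and imaging within a day. Meiotic rim intensity will be expressed as a percentage of mitotic rim intensity in the same gonad. A valid run requires wild type to lose signal at meiotic entry and regain resistance by mid-pachytene, while the eight-site control retains signal.

A rise in D toward 1 with resistance will indicate strongly impaired loosening. A rise with normal extraction will indicate that the sites contribute, probably alongside others. If both outcomes are normal, we will report no detectable effect and test larger site combinations.

Corroboration will come from increased peripheral heterochromatin, or abnormal diakinesis chromosomes when SUN-1 is also nonphosphorylatable. Viability will not exclude a defect. Evidence for the ratio's greater sensitivity is limited, so we will apply no fixed cutoff. Neither outcome measures stiffness or establishes that a site is phosphorylated.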